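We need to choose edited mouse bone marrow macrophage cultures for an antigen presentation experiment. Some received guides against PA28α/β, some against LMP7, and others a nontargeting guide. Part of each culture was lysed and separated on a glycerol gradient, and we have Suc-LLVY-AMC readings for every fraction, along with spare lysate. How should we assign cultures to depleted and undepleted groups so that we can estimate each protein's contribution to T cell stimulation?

Grouping by peak height could label depleted cultures as failed edits and distort both presentation estimates. To see why, write the signal as a sum over particle types:

Activity = Σ (particle number × cleavage rate per particle).

Losing a protein shows up only if it changes this sum. Without LMP7, standard β5 fills the vacancy, so core numbers hold up and cleavage continues. Reports disagree, for unknown reasons, on whether it falls, holds or rises. Without PA28, the sum may barely move, possibly because 19S-capped particles dominate it, although that explanation is untested.

The groups must therefore come from protein measurements. Blot every spare lysate for both LMP7 and PA28β, normalize to loading, and compare with the nontargeting culture. Remember that PA28β can miss selective PA28α loss.

Since findings differ among laboratories, process wild-type cells and both knockouts in your own preparation, and set cutoffs from their separation and replicate scatter. Then compare presentation between the blot-defined groups. Investigate cultures with both low PA28 and clearly reduced activity first, because a second defect could also affect presentation.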